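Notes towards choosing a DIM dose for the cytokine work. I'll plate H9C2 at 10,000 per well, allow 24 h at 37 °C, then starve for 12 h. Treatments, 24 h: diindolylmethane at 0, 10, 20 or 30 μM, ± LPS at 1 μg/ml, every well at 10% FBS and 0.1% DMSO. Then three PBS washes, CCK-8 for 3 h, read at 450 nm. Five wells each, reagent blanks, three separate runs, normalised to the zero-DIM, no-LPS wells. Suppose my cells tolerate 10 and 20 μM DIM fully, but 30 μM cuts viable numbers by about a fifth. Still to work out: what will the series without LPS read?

Your readout depends on dehydrogenase activity, so I'd first ask whether DIM could change the colour independently of cell number. Direct interference with WST-8 is unlikely after three washes. DIM retained in cells could alter their metabolism, but hiding a one-fifth loss would take about 25% more activity per survivor, and nothing here points to that.

The PBS washes could also remove cells. Healthy H9C2 adhere well, though, and gentle washing should mostly remove dead or dying ones, with ordinary losses shared by your controls. Starvation, serum and DMSO are matched too, and serum binding of DIM is already reflected in the tolerance you've assumed.

Finally, three hours of CCK-8 on nearly confluent wells could compress differences. Your seeding density and incubation are within the usual working range, so I'd only shorten it if control absorbance went much above 2.

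Without LPS, expect about 100%, 100%, 100% and 80% for 0, 10, 20 and 30 μM DIM after blank subtraction. That makes 20 μM your highest tolerated dose for the cytokine work, provided it also holds up in the LPS wells.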